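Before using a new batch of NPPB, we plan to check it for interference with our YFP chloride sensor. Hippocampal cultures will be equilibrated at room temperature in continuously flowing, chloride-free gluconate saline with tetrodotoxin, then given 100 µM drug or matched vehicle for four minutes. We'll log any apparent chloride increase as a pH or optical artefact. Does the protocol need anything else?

Writing off a change because it runs against a blocker's advertised action is often risky. The drug may disturb a connected process that pushes the same quantity the opposite way. In normal saline, NPPB can produce a real chloride rise, probably by depolarizing the neuron so that more enters through unblocked pathways. Calling that an artefact would throw away biology.

That explanation requires a supply of chloride outside the cell, and your bath has none. Continuous flow also carries off whatever leaks out. However far the drug depolarizes these neurons, they cannot load chloride from that solution, so an apparent increase does point to the sensor responding to something else.

Your label of "pH or optical" is appropriate. Go ahead, and report the size of any shift relative to vehicle.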